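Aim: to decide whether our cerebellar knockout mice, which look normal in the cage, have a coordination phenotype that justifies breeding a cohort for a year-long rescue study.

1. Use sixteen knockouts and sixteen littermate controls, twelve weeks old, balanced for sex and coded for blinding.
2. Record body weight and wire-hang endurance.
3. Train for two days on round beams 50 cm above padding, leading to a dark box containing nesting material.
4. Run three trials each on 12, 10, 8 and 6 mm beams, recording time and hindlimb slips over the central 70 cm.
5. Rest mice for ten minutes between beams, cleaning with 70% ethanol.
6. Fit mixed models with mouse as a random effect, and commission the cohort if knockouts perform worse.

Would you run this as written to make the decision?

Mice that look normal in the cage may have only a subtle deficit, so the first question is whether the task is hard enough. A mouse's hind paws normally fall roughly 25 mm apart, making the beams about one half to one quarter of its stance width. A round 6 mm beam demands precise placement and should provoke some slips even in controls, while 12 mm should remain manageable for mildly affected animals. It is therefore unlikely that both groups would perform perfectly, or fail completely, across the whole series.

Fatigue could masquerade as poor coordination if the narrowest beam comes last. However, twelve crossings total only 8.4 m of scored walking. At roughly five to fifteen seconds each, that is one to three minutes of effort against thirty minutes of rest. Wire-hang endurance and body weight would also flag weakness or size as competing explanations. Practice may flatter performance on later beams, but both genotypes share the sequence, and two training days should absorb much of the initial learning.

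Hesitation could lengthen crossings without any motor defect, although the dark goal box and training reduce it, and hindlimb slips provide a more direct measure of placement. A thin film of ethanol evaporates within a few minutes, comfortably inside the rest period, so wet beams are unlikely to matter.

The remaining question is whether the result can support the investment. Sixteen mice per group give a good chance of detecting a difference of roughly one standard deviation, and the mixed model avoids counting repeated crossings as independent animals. That power helps only if the deficit reaches the recorded numbers. Could a mouse unable to walk these beams still return a normal time and slip count? It might crawl, and gripping the sides could leave fewer opportunities to slip. Reasoning cannot supply its speed, but a small amount of experimental work indicates that crawling sometimes matches walking, so a real phenotype could be dismissed. This varies between lines and laboratories and needs checking here.

The experiment should go ahead with crossing style added as a main outcome. First, fix the definitions: walking keeps the belly clear with paws on top, crawling means dragging the belly or clasping the sides, and falls, jumps or rescues are failures. Next, film all twelve trials per mouse with the belly and hindlimbs visible, and classify them blind. For each diameter, record whether each mouse walked at least two of its three attempts, then compare genotypes by Fisher's exact test at a threshold of 0.0125. Examine all four beams, since a difference may appear only at 10 and 8 mm or only at 6 mm. Finally, report times and slips by style on each beam. More crawling at similar times, unexplained by weight or weakness, should count as worse performance in the breeding decision.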